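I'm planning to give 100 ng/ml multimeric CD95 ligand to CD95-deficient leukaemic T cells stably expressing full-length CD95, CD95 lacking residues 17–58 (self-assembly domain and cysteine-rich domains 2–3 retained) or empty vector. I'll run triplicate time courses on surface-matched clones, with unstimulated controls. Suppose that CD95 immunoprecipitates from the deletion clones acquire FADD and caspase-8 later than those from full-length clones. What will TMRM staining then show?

TMRM reports mitochondrial membrane potential. In leukaemic T cells, caspase-8 activated at CD95 cleaves Bid, which drives mitochondrial permeabilisation and loss of the dye. Later recruitment of FADD and caspase-8 should therefore postpone that loss.

One concern is that the deletion weakens ligand binding, making the delay a matter of poorer stimulation. However, the main ligand contacts lie in domains 2 and 3, self-assembly is retained, surface levels are matched, and multimeric ligand binds with high avidity. A large binding defect is unlikely. A binding curve would help assign the mechanism, but either cause would delay depolarisation.

Mitochondrial amplification could also compress the difference, since modest caspase-8 activity can suffice. Each cell must still accumulate enough cleaved Bid to cross its threshold, so amplification should mainly let the deletion clones catch up at late times.

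Full-length clones should thus develop a TMRM-low population first, roughly within one to a few hours. Deletion clones should follow later, with fewer depolarised cells at early and intermediate times and possible convergence afterwards. Empty-vector and unstimulated cells should remain TMRM-bright. Sampling about every 30 minutes early on, in non-quenching dye conditions, and scoring the percentage of TMRM-low cells should best reveal the lag.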